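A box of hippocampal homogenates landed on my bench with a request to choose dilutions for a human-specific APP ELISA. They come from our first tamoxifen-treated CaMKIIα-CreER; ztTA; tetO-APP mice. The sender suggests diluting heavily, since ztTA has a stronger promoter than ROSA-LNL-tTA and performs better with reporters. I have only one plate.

I need to allow for zero. In this kind of cross, ztTA can yield no detectable transgene, because promoter strength cannot rescue a failed step. Heavy dilution would leave blank wells ambiguous. I will first run one strip at the lowest valid dilution, with positive and nontransgenic lysates. If only the positive control responds, I will recommend ROSA-LNL-tTA, the better starting choice, which should roughly double or triple total APP. Evidence for that ranking is limited, so I will let the strip decide before spending the plate.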